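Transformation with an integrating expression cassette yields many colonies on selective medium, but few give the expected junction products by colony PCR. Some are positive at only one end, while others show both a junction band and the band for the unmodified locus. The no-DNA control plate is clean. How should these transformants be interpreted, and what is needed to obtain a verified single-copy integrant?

The clean control suggests that the colonies acquired your marker, but many probably carry it at the wrong site or on carried-over template plasmid.

- Colonies with neither junction are probably off-target or plasmid transformants, provided a control PCR works on that DNA.
- A single junction suggests a partial or rearranged integration, or simply a failed PCR. If the same end always fails, suspect the primers.
- A junction plus the unmodified band usually means a mixed colony or untransformed background cells. If both persist after purification, consider a second copy of the locus, as in a diploid, or a single crossover that duplicated the target.

Restreak eight to twelve candidates on selection and prepare genomic DNA from single colonies. Require both junctions, using genomic primers outside the homology arms, and loss of the unmodified band, with the parent as a control. Then amplify across the whole insertion and sequence it. Tandem arrays also give correct junctions, and locus PCR misses copies elsewhere, so confirm copy number by qPCR, digital PCR or Southern blot. Keep two independent verified clones.

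If none passes, repeat with less DNA, a gel-purified fragment and longer arms (around 500 bp for budding yeast), treating PCR products with DpnI to remove template. A Cas9 cut at the target helps with stubborn loci.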